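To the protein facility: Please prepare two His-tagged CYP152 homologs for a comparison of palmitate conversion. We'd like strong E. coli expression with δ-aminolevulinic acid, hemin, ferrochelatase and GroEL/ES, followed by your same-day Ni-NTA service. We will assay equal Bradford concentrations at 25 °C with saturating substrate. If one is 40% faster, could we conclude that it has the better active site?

Your comparison takes equal amounts of protein to mean equal numbers of catalysts. For enzymes that must acquire a cofactor, this holds only if they are loaded equally, and identical growth conditions don't ensure that.

CYP152s produced as you describe can be anywhere from about 40% to 55% occupied by heme, and we don't know why loading stops short. That spread alone could produce nearly your whole difference. Both enzymes would look slower than they are, and the fuller one could be credited with better chemistry.

We propose an extra day to load them before purification. Each lysate, cleared with 0.1% polyethylenimine, would receive 0.02 mg hemin per mg total protein and incubate for 16 hours before centrifugation, Ni-NTA and desalting. This can lift occupancy to around 75% and holoenzyme yield about 1.5-fold. The evidence covers few enzymes, so we would carry untreated aliquots through too. Because loading will still be incomplete, we'll measure heme by pyridine hemochromagen and check that palmitate shifts absorbance toward 390 nm. Please then compare the homologs by turnover per heme.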